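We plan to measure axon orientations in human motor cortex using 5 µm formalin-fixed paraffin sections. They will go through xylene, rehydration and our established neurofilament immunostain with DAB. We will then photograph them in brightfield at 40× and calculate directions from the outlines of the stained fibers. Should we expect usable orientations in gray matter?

You are removing the medium around fine structures before imaging them, which can hide them if their visibility depends on a refractive index mismatch. In scattered light mapping, dewaxing makes gray matter orientations unreadable, probably for that reason, and staining only partly helps. Such scans are best done in paraffin.

That problem requires scattering to be the source of the directional signal. Your directions come from resolved fibers marked with a light-absorbing deposit, so you need no contrast from the wax. Expect usable orientations for labeled axons, including the radial bundles of the deeper layers. Dewax fully so that the antibody can reach its target, then stain and image as usual.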